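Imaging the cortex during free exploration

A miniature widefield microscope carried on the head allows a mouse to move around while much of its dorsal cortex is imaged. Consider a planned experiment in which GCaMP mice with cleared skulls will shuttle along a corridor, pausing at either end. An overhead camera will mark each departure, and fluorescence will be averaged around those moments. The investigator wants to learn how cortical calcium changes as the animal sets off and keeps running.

A departure average can look like activation followed by suppression without any change in calcium. In head-fixed mice imaged through cleared skull, ordinary GFP quickly brightens when running begins and then slowly dims. A head-mounted microscope collects light through the same tissues, so the corridor experiment calls for the same control.

Prepare two or three mice expressing only GFP, which matches the color of GCaMP but does not respond to calcium. Give them the same expression pattern, skull preparation and microscope, and have them make runs of similar speed and duration. Glass windows are preferable for both groups where practical. In head-fixed animals, glass eliminates most of the fast rise while leaving the slow decline.

Analyze both groups with identical settings. Plot departure averages region by region, before and after the usual correction, and examine the start and the remainder of the run separately.

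When corrected GFP rivals GCaMP in either period, leave that period uninterpreted until another measurement, such as electrode recording, settles it. When GCaMP clearly exceeds GFP, attribute the response to calcium.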